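# Match indexes strictly when demultiplexing noisy reads

When you build one consensus per specimen from pooled, noisy reads, it is tempting to loosen index matching for depth and trust consensus calling to outvote stray reads. Well-separated dual indexes do not make this safe. In R9 Nanopore sequencing of long rDNA amplicons, with 15-base tags at least ten apart, allowing four edits rather than two roughly triples the assigned reads but mixes taxa within samples. Mean consensus error in plant specimens rises roughly tenfold, from about 0.2% to 2%, probably because reads from other specimens corrupt the consensus.

## What to do

1. With 15-base tags at least ten apart, require both indexes and allow two edits per tag. Expect about a third as many reads as at four edits, and a remaining error near 0.2%.
2. Treat 30 filtered reads per specimen (quality >13, length >3 kb for these amplicons) as a minimum, and plan for 100 or more.
3. If specimens have too few reads, sequence more rather than going to four edits. Run the check below before using three.

## How to check

To set the threshold, demultiplex one run at two, three and four edits. Measure the share of reads assigned to unused index pairs or wrong taxa, and compare equal-depth consensuses with a few independent references. Stay below the setting where misassignment or error jumps. Wrong taxa that stay common at two edits may instead be co-amplified mites, fungi or food plants.

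To set the depth, repeatedly subsample a few well-covered specimens at several depths and compare each consensus with its reference. At a fixed threshold, extra depth usually improves accuracy, leveling off anywhere from about 50 reads to several hundred or more. If error is still falling at your planned depth, sequence more.

## How far this reaches

The tenfold penalty is an average for Peperomia plants in a taxonomically broad pool, processed with MiniBar (11 primer edits allowed), Allele Wrangler and RACON. Don't assume that the same threshold or penalty carries over to more accurate chemistry, other tags or demultiplexers, pools of close relatives only, or pipelines that remove foreign reads. Run the threshold check first.

## When the usual approach is right

Under strict matching, consensus calling does outvote most ordinary read errors. Modest loosening also works: in well-covered specimens, three edits recovers about 70% more reads than two with no detectable loss of accuracy. A looser setting is acceptable if your check shows that neither misassignment nor error rises.

Otherwise, stay at two edits, or three at most, and gain depth by sequencing more.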